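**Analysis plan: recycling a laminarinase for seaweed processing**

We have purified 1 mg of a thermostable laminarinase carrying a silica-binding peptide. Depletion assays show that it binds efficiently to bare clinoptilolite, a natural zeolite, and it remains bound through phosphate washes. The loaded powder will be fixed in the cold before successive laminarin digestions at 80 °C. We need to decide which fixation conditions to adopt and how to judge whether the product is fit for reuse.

The conventional choice would be 0.5% glutaraldehyde, judged by activity after washing, but that test would pass a preparation from which about half the enzyme could still be removed. The peptide withstands phosphate without any crosslinks. Because clinoptilolite has no amines, durable retention needs a mesh of linked proteins, which probably forms slowly at low loading, low temperature and mildly acidic pH. We therefore regard too little crosslinking as the main risk and 10% as the leading candidate.

**Preparation.** Each tube will contain 20 µg of enzyme bound to 5 mg of zeolite and washed with 50 mM phosphate, pH 6. Triplicate pellets will receive 100 µL of 0%, 0.5%, 3% or 10% glutaraldehyde. These require 0, 2, 12 or 40 µL of 25% stock, made up with buffer in a fume hood. Tubes will rotate for 1.5 hours at 4 °C before three 500 µL washes.

**Retention test.** An aliquot of each will undergo three five-minute rounds in 1 M betaine, pH 6, at room temperature. If the 0% sample fails to release enzyme, we will correct the challenge before interpreting anything else.

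**Calculations.** We will measure starting activity S, combined eluate activity E and particle activity P on equivalent amounts of material. The released fraction is E/S, and total recovery is (E + P)/S. Detectable release calls for more crosslinking. Low recovery instead suggests inactivated enzyme or limited diffusion.

**Decision.** We will adopt the weakest treatment that gives inactive eluates and preserves activity. Should only one preparation prove possible, it will receive 10%.

**Reuse.** The chosen material will be cycled on laminarin beside the 0% control, which could outperform it in early cycles. Strong treatment can produce clumps tens of micrometres across, easing recovery but possibly impeding the polymer.

**Limits.** The 10% figure has a small evidence base and may not be optimal. Whether weaker treatment shortens working life remains unestablished.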